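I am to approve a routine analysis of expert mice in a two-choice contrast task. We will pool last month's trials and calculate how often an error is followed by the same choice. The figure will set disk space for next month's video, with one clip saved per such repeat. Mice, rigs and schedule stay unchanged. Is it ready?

Old sessions might be unrepresentative, but we are keeping the same animals and conditions. More interesting is that one figure merges different behaviours, and totals conceal their contributors, as a visual neuron's summed response can conceal the shapes of its inputs' receptive fields. Disengaged mice stick to one side, which can make pooled data show repetition even when engaged mice switch. A study of strategy would need a latent-state model.

That misleads only when the total is taken to describe one part. My camera saves a clip whatever the mouse's state, so the total is exactly what I need. I'll approve it: multiply the pooled repeat fraction by the expected number of errors, then by the clip size.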